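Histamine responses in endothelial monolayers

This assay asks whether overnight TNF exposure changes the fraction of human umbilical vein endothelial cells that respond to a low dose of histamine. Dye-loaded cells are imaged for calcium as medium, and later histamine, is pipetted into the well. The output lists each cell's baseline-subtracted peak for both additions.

1. Establish a fixed boundary between pooled untreated medium-only noise and clear histamine peaks before comparing groups. Heavy overlap makes this procedure unsuitable.
2. Count histamine peaks above min(the well's medium-only mean + 3 SD, boundary). Endothelial cells sense shear, and if TNF increases pipetting responses, an unlimited threshold will climb and miss histamine responders.
3. Record medium-only peaks above the boundary separately, since they show mechanical sensitivity and those cells may inflate the histamine count.
4. Shift the boundary and check that conclusions hold, because this approach comes from neuronal cultures.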